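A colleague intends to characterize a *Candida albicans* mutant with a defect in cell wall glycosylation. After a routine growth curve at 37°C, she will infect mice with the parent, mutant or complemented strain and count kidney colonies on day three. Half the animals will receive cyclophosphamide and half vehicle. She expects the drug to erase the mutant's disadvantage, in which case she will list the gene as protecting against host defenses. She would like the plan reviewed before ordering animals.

Kidney counts arise from fungal multiplication minus fungal death, at whatever temperature the mouse provides. Healthy mice run near 36.5°C by day and approach 38°C at night, and cyclophosphamide can lower that by about 1°C within a day. Her two arms may therefore differ in warmth as well as immunity, over a range that one growth curve cannot cover.

This matters for the *Histoplasma pmt2* mutant, which grows normally at 37°C but hardly at all on agar at 38°C. Cyclophosphamide restores its early lung burden in C57BL/6 mice, probably through cooling, though loss of overlapping defenses could also be responsible. For *Candida* in kidneys, that is a reason to make the following checks.

The most valuable comes before any animal work. She should compare all three strains at 36, 37 and 38°C, verifying the medium to ±0.2°C with a calibrated probe. She needs agar dilution spots as well as broth curves, since broth can soften the defect. Across at least three independent runs, she should divide the mutant's growth rate by the parent's, which allows for the parent's own slowing. A ratio that falls with heat and recovers with complementation marks heat sensitivity.

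Next, she should record core temperature in both arms, day and night, before and throughout infection. For each arm, she should calculate mean log10 parent burden minus mean log10 mutant burden. A smaller difference with drug establishes rescue without explaining it.

Steady relative growth and viability across the recorded temperatures would leave her immune interpretation reasonable. For a heat-sensitive mutant, she could try warming treated mice to control temperatures. Losing the rescue would support cooling, while keeping it would support immunosuppression or another drug effect. Targeted depletion can test individual cell types, provided the cells are confirmed gone and temperature is unchanged.

The plan should go ahead with temperature monitoring added, and the animal order should wait for the 38°C comparison.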